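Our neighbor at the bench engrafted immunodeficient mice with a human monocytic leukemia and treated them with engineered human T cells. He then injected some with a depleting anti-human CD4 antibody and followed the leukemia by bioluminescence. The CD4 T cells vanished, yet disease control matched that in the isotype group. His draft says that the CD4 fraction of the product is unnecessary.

Monocytic leukemias often express CD4, so the antibody may have attacked the cancer and concealed a loss of T cell activity. He should stain the injected line, and leukemia recovered from untreated mice, with the depleting clone, using Fc block, a viability dye, and isotype and positive controls. If it binds, he should compare T cell products prepared with and without the CD4 fraction, so that no antibody enters the mice. Until direct action on the leukemia is excluded, the draft should call that fraction's role undetermined.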